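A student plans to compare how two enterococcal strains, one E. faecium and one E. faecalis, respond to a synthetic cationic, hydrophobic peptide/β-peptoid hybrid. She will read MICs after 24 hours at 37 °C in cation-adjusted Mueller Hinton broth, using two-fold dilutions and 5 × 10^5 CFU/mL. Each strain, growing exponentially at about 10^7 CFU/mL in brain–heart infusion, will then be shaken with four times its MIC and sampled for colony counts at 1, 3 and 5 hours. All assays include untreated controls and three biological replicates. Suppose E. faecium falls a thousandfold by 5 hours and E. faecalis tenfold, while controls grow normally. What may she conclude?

Dosing each strain at four times its own MIC adjusts for differences in growth inhibition, so the colony counts compare killing. The MICs come from Mueller Hinton broth, however, and a cationic compound may have a different potency in brain–heart infusion. Could that create the difference? Both strains meet the same new medium at the same density, so any binding by broth components should reduce the free compound by a similar fraction for each. Both populations also decline while their controls grow, showing that the doses remain above the inhibitory level. The change of broth is therefore an unlikely explanation for a hundredfold gap in survival, and she need only state which medium was used for each assay.

Starting from about 10^7 CFU/mL, E. faecium falls to about 10^4 and E. faecalis to about 10^6. She may conclude that, under these conditions, the hybrid kills this E. faecium strain faster, reaching the conventional three-log bactericidal threshold by 5 hours, while this E. faecalis strain loses only one log in that time.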